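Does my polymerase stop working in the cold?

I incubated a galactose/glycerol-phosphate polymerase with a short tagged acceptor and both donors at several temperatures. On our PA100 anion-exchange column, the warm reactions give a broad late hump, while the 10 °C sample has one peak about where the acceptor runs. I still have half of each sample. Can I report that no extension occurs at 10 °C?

Not yet. Galactose advances elution and glycerol-phosphate delays it, so that peak could contain chains five or more repeats longer.

Mix your quenched leftovers 1:1 with 2 M sucrose and run a 25% polyacrylamide gel, checking that known short products separate from acceptor. Image the tag, then stain with Alcian blue and silver. A ladder or smear that requires acceptor and differs from both unreacted acceptor and single-donor controls shows extension in the cold. Keep the PA100 for single transfers or longer chains, like those in your warm samples.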